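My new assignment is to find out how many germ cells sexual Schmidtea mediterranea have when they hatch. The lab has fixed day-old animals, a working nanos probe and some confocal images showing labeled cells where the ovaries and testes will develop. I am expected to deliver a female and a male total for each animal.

I need a piwi-1 probe alongside nanos. Where the ovaries form, over half of the nanos-positive cells lack piwi-1 and are probably somatic, so nanos by itself would overstate my female total about 2.5-fold. The male total would be unaffected. Once I see that nearby neoblasts stain well for piwi-1, I will count only nuclei encircled by both signals in single optical sections. Switching to klf4l would cost me close to half of the real female cells. The size of the excess is not firmly established, so I will tally the rejected cells too.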